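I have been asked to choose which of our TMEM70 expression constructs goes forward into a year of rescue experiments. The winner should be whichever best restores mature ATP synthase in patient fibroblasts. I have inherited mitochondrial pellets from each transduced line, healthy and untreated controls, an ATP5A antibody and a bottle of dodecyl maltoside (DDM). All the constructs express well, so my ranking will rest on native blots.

Free F1 bands come from unfinished enzyme, but also from Coomassie G-250 breaking finished enzyme. That breakage is only qualitatively documented and could vary between lines, scrambling my ranking. Detergent controls that retain the dye cannot exclude it.

I'll therefore start with high-resolution clear-native PAGE, omitting Coomassie throughout and adding 0.05% deoxycholate plus 0.02% DDM to the cathode buffer. I'll rank by holoenzyme signal over total lane ATP5A, trusting only large, repeatable differences. First, though, my healthy control must show little or no free F1.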